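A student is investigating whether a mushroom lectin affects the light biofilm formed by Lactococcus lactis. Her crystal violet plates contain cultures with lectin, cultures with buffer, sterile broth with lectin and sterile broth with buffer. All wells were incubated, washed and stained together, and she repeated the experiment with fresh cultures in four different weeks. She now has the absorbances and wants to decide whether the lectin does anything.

Question 1. Why should she hesitate to subtract sterile lectin wells from lectin cultures?

Answer. Doing so assumes that lectin adds the same background in both. Protein can cause more staining when bacteria are absent, so the subtraction may produce false inhibition or even negative biofilm. How common this is remains unknown, so she should plot her four raw groups. Sterile lectin wells clearly above lectin cultures disprove the assumption, while lower readings do not confirm it.

Question 2. What should she calculate?

Answer. She should average replicate wells, subtract sterile buffer broth from both culture means, and test lectin culture minus buffer culture across the four weeks. She should report sterile lectin minus sterile buffer separately as interference.

Question 3. Suppose the cultures stain equally, but sterile lectin wells are darker than either. What can she conclude?

Answer. She should report no detectable change in staining and disclose the lectin's interference. Buffer cultures must clearly exceed sterile buffer broth for inhibition to have been detectable. If doubt remains, she can examine attached cells by microscopy.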